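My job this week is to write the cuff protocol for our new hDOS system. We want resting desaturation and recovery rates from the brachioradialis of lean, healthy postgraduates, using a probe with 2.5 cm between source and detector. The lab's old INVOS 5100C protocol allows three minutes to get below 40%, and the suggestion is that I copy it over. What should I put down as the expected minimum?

I should expect about 60%. Saturation on hDOS drops at half the INVOS pace or less, and climbs back more slowly, so the old endpoint won't carry over.

The reference that fits our device, spacing and muscle, assuming about 4 mm of fat, starts near 70% and initially loses 4 points a minute. If that slope lasts, 70 − 3 × 4 gives 58%.

I'll specify three minutes at 50 mmHg above systolic, delete the 40% requirement, and test any other inherited number in a few volunteers before including it.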